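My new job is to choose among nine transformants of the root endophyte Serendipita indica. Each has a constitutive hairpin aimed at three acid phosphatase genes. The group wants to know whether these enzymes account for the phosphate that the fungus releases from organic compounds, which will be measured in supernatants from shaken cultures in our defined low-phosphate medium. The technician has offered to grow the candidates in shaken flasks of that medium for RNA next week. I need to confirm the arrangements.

I'll accept the flask screen and choose the lines from it. Culture results become a worry when the phenotype is scored somewhere else, such as inside roots, where targets silenced in medium can escape or climb above wild type. Our phosphate measurements will come from the same medium and the same kind of culture as the RNA. The screen therefore measures the knockdown that matters, and inoculating plants would add nothing to this decision.

First I'll sample wild type over the length of the assay, so that I can set an early and a later harvest covering the induction of all three phosphatases. Then I'll ask for at least three separate flasks per harvest of each candidate, wild type and the empty-vector strain. We should record biomass, since a sickly line could release less phosphate simply by growing less.

I need a specific primer pair for each target and for any related phosphatases left out of the hairpin. None should lie within the inserted fragments. I'll confirm that the reference genes are stable and that amplification is close to 100% efficient.

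For each sample, the target's Cq minus the mean reference Cq gives ΔCq. Taking away the wild-type ΔCq for that harvest gives ΔΔCq, and 2^(−ΔΔCq) tells me the fraction of expression remaining.

I'll keep the three genes in separate columns when ranking, so that two good knockdowns cannot disguise a failure, and I'll note which transcripts are most plentiful. If one gene resists silencing in all nine lines, we either make another hairpin or draw conclusions about the other two.

During the phosphate assay, I'll save mycelium for another round of qPCR and measure total acid phosphatase activity. I'll want independent lines to show the same effect. The technician can start preparing medium.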